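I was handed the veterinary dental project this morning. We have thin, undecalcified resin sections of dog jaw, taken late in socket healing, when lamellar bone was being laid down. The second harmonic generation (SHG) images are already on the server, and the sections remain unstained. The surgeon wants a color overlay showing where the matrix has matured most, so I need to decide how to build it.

Most people would start by coloring the brightest pixels as most mature. Here that would probably highlight deep osteoid, which has far fewer fibrils than neighboring bone yet tends to give stronger SHG, perhaps because mineral dampens the bone's signal.

So I need backscattered electron maps of these exact sections, aligned to the SHG on osteocyte lacunae. I will color mineralized matrix as bone, and provisionally mark the adjoining mineral-poor band with SHG as deep osteoid. The evidence is slim, so I will use those overlays to check the ordering in dogs.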